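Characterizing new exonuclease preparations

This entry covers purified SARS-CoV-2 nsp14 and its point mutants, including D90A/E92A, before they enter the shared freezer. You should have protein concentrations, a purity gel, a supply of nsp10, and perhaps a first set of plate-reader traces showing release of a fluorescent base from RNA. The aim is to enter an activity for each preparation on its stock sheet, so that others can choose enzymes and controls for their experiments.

Fluorescence records accumulated product, so even a feeble enzyme can build a substantial signal after wild type has finished. A rising mutant trace therefore does not prove contamination. Whether D90A/E92A has any activity is disputed, with a slow rise possible by 2-aminopurine and none evident by other readouts. Establish the answer for each preparation.

1. Keep nsp14 and nsp10 apart during purification, because a copurified complex cannot show which stock supplied an activity.
2. Choose the 2-aminopurine position. A terminal reporter is freed by one excision. A penultimate one takes two, giving a lag that should grow as the enzyme slows.
3. Use about 10 µM duplex RNA, 2 mM magnesium and 0.01–0.1 µM nsp14 with tenfold more nsp10, at 30°C. Record the amounts, since abundant enzyme magnifies weak activity.
4. Always run nsp10 alone, each variant alone, and each combination at the same concentrations. This is the key check. A signal unique to the combination favors catalysis by the complex, whereas a similar signal from a lone subunit points to stray RNase. It cannot rule out traces of wild type.
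5. Measure enzyme-free substrate (F_RNA) and equimolar free reporter (F_free), exciting at 310 nm and detecting at 380 nm. Free reporter is over tenfold brighter. For a reading F, conversion is (F − F_RNA)/(F_free − F_RNA), which keeps the zero independent of any mutant.
6. Collect data long after the wild-type plateau, because stopping during a lag makes a slow enzyme look dead.
7. Tabulate lags and subsequent linear slopes per unit enzyme. Late endpoints can hide defects, and a substitution's location does not reliably predict its severity.
8. Repeat the test by FRET or gel, since the disagreement between labs is unexplained.
9. Write "detected" or "not detected" on the sheet with the conditions and detection limit, so that nobody assumes the result holds in every assay.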